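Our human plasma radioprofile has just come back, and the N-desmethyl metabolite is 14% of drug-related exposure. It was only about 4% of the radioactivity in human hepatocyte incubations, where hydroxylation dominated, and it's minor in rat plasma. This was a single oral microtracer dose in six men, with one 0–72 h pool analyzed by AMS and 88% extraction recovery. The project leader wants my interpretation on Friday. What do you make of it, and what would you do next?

I would treat it as a potentially disproportionate major metabolite, but check the 14% first. If the hepatocyte product is an N-hydroxymethyl compound, it can lose formaldehyde during lengthy AMS workup and be counted as N-desmethyl without lowering recovery. Otherwise, even correcting for recovery gives about 12%, above the ICH M3(R2) threshold of 10%.

The level may well be real. Incubations mainly reflect formation, while plasma exposure also depends on clearance and distribution. The hydroxylated products may clear quickly while the N-desmethyl metabolite lingers. Gut wall formation is another possibility.

I would propose these steps:

- Analyze untouched aliquots by LC-MS promptly after one cold precipitation without evaporation, alongside the processed extract. If a hydroxylated metabolite appears only in fresh aliquots, the 14% may include both. Sizing any inflation needs a stability-controlled assay.
- Confirm the peak against a standard using a second separation, since AMS cannot reveal coelution, and check that the pool was time-weighted.
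- Measure it in individual time courses, ideally at therapeutic steady state. One pool hides variability, and stopping at 72 hours may underestimate a long-lived metabolite.
- Compare human exposure with both tox species at the NOAEL, using a qualified assay or mixed-matrix LC-MS. A minor rat metabolite can still be well covered at tox doses.
- Test its pharmacological activity, which N-desmethyl metabolites often retain, and assess its interaction potential.

On Friday, call the 14% provisional. If it holds, the deciding result is whether one tox species reaches at least half the human AUC. If so, general toxicity is normally covered, with reproductive and carcinogenicity coverage checked separately. Otherwise, plan higher doses, another species or direct metabolite dosing before phase 3.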